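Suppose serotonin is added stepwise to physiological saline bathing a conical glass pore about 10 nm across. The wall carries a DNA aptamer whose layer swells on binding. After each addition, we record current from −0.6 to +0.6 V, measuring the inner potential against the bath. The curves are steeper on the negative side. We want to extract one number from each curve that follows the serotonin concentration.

Layer thickness affects current through both charge density and ion permeability. Swelling from h0 to h dilutes charge, ρ = ρ0·h0/h, weakening rectification. The small current gains a fraction a, while the large current loses a fraction b.

Swelling is also assumed to ease ion movement, D = D0·h/h0, adding roughly a fraction c to both.

The small current therefore changes by c + a and the large one by c − b, which tends to be near zero. Check this against your sweeps.

Hence use |I|/|I_blank| − 1 near +0.5 V. Expansion makes it positive, and contraction makes it negative.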